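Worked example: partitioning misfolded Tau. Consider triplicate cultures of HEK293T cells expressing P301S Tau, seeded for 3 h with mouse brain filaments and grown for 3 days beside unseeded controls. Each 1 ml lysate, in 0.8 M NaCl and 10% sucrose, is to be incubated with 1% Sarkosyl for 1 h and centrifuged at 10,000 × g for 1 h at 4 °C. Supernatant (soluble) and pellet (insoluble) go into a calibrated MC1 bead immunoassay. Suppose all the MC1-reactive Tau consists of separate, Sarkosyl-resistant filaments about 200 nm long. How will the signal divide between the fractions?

Surviving Sarkosyl does not by itself put a filament in the pellet, so we need to compare how far it travels in this spin with how far it has to go.

With one or two Tau molecules per 0.47 nm of length, a 200 nm filament holds roughly 400 to 850 molecules, or 20 to 40 MDa. Treated as a rod with a fuzzy coat, it should sediment at roughly 100 to 200 S in water. Cold 10% sucrose with 0.8 M NaCl is a little over twice as viscous as water at 20 °C, and its density cuts the buoyant mass by about a fifth. The effective value is therefore around 35 to 75 S.

At 10,000 × g, that gives roughly 1 to 3 mm of travel in an hour. The path through 1 ml in a microcentrifuge tube is about 10 to 20 mm, depending on the rotor angle, so only filaments starting near the wall or bottom will be collected. They would have to move five to ten times faster to clear the tube, which is beyond the likely error in this estimate. Bundling or attachment to debris could achieve that, but you have specified separate filaments.

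Most of the MC1 signal, roughly 75 to 90%, will therefore stay in the supernatant, with only about 10 to 25% in the pellet. Unseeded controls should give little in either fraction. The result will look like a large pool of soluble misfolded Tau even though all of it is filamentous, and assay calibration cannot correct that.

To separate the two properly, spin at 100,000 × g or more for an hour, using about 150,000 to 200,000 × g for a comfortable margin in this buffer. Re-spinning the 10,000 × g supernatant that way should move nearly all its MC1 signal into the pellet.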